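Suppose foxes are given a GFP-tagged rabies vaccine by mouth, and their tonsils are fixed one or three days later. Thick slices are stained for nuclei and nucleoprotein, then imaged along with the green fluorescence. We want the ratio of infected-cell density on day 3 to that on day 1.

Infection produces both proteins, but nucleoprotein accumulates while soluble GFP is probably lost sooner. Let D be nucleoprotein-positive density and f the fraction of those cells lacking GFP. Requiring green yields G = D(1 − f).

Initially the markers coincide, so f₁ ≈ 0 and G₃/G₁ ≈ (D₃/D₁)(1 − f₃). Because they separate from day 2, this ratio comes out too low.

Therefore, obtain D directly by counting cells with cytoplasmic nucleoprotein above control levels per volume examined. Record GFP afterward to measure f₃, whose size is not established.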